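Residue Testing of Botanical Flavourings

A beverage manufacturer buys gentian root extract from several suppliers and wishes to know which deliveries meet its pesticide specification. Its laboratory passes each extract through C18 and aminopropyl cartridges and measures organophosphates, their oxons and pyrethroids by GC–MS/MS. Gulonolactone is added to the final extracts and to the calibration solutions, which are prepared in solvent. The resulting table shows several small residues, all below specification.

Such a table is reliable only if each compound responds equally in extract and solvent. Matrix often shields active sites in the instrument, so analysts expect oxons to read high. Paraoxon-methyl and fenchlorphos oxon, however, can read roughly half their true level in herbal material, even when every solution contains gulonolactone. The protectant may itself produce this suppression in combination with matrix, while improving compounds such as δ-HCH and deltamethrin. Neither ion ratios nor repeatability will reveal the bias. Because the evidence is narrow and the mechanism unsettled, each material needs its own assessment.

Begin by checking the cleanup in matrix. Aminopropyl with ethyl acetate elution is a reasonable choice after C18, whereas PSA can lose over half of certain organophosphates and bare silica can retain polar metabolites almost entirely.

Next comes the decisive comparison. At equivalent concentrations bracketing the limit, prepare solvent standards, extracts spiked after cleanup and samples spiked before extraction. Analyse each in triplicate, both with and without protectant. Subtract unspiked responses and call the results A, B and C, respectively.

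The matrix effect is B/A − 1, preparation recovery is C/B, and apparent recovery is R = C/A. A depressed C/B calls for revised preparation, while a depressed B/A calls for a change of calibration or protectant. Every analyte must achieve R of 70–120% with an RSD of at most 20% in the final procedure, and all must be revalidated whenever a protectant is introduced or changed.

For those that fail, try injection without protectant, matrix-matched calibration or standard addition, then verify with an independent spike at the limit. Until then they are not quantifiable, and measured/R is merely an estimate.

Where comparable in-house data are lacking, provisionally double readings of the two named oxons, and hold deliveries reading above about half the limit for requantification. This precaution is not a transferable correction factor. It excludes other oxons and results already compensated by matrix matching, standard addition or a labelled analogue.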